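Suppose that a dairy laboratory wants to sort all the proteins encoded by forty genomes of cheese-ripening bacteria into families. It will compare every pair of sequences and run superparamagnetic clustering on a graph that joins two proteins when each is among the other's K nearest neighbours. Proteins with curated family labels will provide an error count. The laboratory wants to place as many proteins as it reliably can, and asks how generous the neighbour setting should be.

Freeze each round's assignments before admitting more neighbours. On whole bacterial genomes, simply reclustering with all neighbours gives both worse accuracy and less coverage than K=20. On PDB sequences scored against SCOP, most errors added by that change fall on proteins already clustered, although that division may not hold for bacteria.

Drop pairs with E-values above 0.1 and set d = −1/log10(E). Beginning at K=2, scan temperature from 0.0001 to 2 in steps of 0.01, with 20 spin states and 200 warm-started iterations per step. Link neighbours whose spin correlation exceeds 0.5. Collect the leaves, which are clusters that melt without splitting into two or more subclusters of at least three members. Fix their membership, and represent each by the member with the smallest summed distance to the rest. Cluster the representatives and all unassigned proteins at K=6, then repeat at 20, 64 and all neighbours.

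Expect about the coverage of fixed K=20, with roughly a third fewer errors. The laboratory should build its catalogue through these five rounds.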